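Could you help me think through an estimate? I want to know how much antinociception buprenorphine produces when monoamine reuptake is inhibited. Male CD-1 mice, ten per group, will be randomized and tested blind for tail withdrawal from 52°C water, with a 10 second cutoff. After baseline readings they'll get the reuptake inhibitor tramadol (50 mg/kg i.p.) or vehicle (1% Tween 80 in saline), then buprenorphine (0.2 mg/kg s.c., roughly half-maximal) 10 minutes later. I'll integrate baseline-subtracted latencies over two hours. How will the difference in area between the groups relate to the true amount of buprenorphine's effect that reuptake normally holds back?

Subtracting one group's area from the other isolates the influence of reuptake on buprenorphine only if tramadol contributes nothing else. However, mice readily convert tramadol to O-desmethyltramadol, a mu opioid agonist, and 50 mg/kg is enough to lengthen thermal withdrawal latencies by itself. That effect could be comparable to half-maximal buprenorphine over much of the session. It does not cancel, because only one group receives tramadol and the baselines precede dosing.

Two effects work in the opposite direction. Buprenorphine binds mu receptors tightly and competes with the metabolite, so their contributions need not add, although a half-maximal dose is unlikely to block tramadol's opioid action completely. The 10 second cutoff also matters, since buprenorphine already uses about half the available range and the combination will probably reach the ceiling near its peak. Neither effect can be expected to offset tramadol's own contribution exactly.

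The difference in area will therefore most likely overestimate the effect that reuptake holds back, and could be substantial even if the true amount were zero. Competition and clipping prevent it from serving as a strict upper bound. A better estimate would come from replacing tramadol with a non-opioid reuptake inhibitor such as duloxetine and running four groups: vehicle, inhibitor, buprenorphine and both, at doses that keep latencies below cutoff. The quantity wanted is the combination minus inhibitor alone, less buprenorphine minus vehicle. Merely adding a tramadol-only group would leave the opioid interaction unresolved.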